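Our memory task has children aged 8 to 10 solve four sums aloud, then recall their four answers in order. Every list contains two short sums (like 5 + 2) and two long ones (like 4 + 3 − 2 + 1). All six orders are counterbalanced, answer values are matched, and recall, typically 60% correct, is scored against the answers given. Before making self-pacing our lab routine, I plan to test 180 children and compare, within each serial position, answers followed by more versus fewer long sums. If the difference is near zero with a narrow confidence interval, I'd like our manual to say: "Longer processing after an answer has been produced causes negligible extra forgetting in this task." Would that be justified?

Let's see what could blur this comparison. Recall at 60% leaves room to move, matching answer values removes differences in the numbers remembered, and scoring against the child's own answers keeps arithmetic errors from counting as forgetting. Comparing within serial position handles primacy and recency, and 180 children should give good precision.

But what else changes when an answer is followed by more long sums? Every list has exactly two, so more afterwards always means fewer up to and including that answer. At position one, an answer followed by two long sums came from a short sum, while an answer followed by one came from a long sum. At position two, the extremes are short, short, long, long versus long, long, short, short. Position three has the same trade, and position four offers no comparison.

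So you're measuring the effect of moving the long sums from earlier to later. Could the earlier ones hurt too? Quite plausibly. A long sum generates intermediate totals that can compete with its answer, and earlier long sums could leave interference or make it harder to store the next answer. Suppose a later long sum costs five percentage points and an earlier one also costs five. You'd get a tightly estimated zero despite real forgetting.

Could the analysis separate them? You can match the answer's own sum length at the middle positions, but then the number of preceding long sums is perfectly tied to the number following. Counterbalancing all six orders preserves that tie, and more children only narrow the interval around the same mixture.

So no, that result wouldn't justify the sentence. I'd make each sum independently short or long, using all sixteen sequences, and compare answers whose sequences match up to and including their own sum but differ afterwards. If that difference is tightly near zero, put the sentence in your manual.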